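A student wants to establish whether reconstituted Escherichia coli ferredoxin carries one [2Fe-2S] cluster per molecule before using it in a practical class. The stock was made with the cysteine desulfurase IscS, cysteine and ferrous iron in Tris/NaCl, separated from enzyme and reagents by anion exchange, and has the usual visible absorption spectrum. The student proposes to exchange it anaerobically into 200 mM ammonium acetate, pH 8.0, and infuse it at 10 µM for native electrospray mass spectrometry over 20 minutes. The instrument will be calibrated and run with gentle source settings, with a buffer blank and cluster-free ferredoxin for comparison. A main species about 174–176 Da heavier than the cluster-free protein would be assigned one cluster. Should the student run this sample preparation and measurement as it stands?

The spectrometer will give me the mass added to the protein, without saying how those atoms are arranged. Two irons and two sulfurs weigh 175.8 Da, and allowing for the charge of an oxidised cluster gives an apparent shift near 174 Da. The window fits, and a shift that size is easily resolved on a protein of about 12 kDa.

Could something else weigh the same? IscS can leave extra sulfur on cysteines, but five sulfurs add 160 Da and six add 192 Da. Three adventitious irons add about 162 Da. Sodium adds 22 Da each time it replaces a proton, so eight sodiums would reach about 176 Da. However, I would expect that peak within a ladder of neighbouring adducts, and buffer exchange should remove most of the salt. The visible spectrum also independently indicates assembled clusters, making a dominant mimic implausible.

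What remains is to ask what the ammonium acetate has to do during those 20 minutes. The cluster was built in Tris/NaCl, and anion exchange has since removed IscS and its substrates. No reaction needs to proceed in the syringe, so the buffer only has to keep a finished protein folded and then evaporate cleanly. It suits that job at pH 8.0. This ferredoxin holds its cluster through four cysteines, and anaerobic exchange and gentle source settings further favour its survival.

Loaded and cluster-free protein may ionise differently, so I would treat peak heights as only a rough guide to occupancy. The number of clusters on the main species comes from its mass, and a second would put it near 350 Da above the control.

The student should run the preparation and measurement as proposed, and assign one cluster to a main species shifted by about 174–176 Da.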